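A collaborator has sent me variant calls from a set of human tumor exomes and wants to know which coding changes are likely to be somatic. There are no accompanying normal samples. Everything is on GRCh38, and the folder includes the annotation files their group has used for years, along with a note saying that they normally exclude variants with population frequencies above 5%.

I should reannotate the normalized calls with current gnomAD exomes, gnomAD genomes and local panels, removing whatever exceeds 5% in any ancestry-matched source. Reusing their files is risky because an old release can miss widespread alleles completely, leaving them to look like recurrent mutations. I will therefore read every blank as "unknown."

Going from v2.1.1 to v4.0 exomes might increase removals by about a quarter. That figure may not transfer to this cohort, so I will tally both on the same calls. Whatever remains is provisional without matched normals.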